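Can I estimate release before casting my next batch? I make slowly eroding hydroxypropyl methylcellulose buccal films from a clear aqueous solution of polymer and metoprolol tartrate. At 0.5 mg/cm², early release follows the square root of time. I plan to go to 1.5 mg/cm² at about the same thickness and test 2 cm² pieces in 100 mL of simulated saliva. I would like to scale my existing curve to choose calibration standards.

Yes, scale the curve. Higher loading can reduce released mass when amorphous nanoparticles of a poorly soluble drug sit in a persistent gel, probably because the drug supersaturates and precipitates there. Your metoprolol tartrate is very soluble in water and goes in as a solution, so that cause is absent. You have no reason to change polymers on that account.

For a dissolved drug diffusing through an otherwise unchanged film, the fraction released at a given time is roughly independent of loading. Tripling the loading should therefore give about three times the mass at each time point.

Multiply payload per area by area and by the fraction from your existing curve, then divide by medium volume. Each new piece will hold 3 mg, so complete release gives 30 µg/mL and half release gives 15 µg/mL. Standards from about 1 to 40 µg/mL should serve, provided they bracket your earliest predicted sample.

Then assay the actual payload and run the release test as usual, correcting for withdrawn samples. Extra drug can alter swelling somewhat, so modest differences are unsurprising.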